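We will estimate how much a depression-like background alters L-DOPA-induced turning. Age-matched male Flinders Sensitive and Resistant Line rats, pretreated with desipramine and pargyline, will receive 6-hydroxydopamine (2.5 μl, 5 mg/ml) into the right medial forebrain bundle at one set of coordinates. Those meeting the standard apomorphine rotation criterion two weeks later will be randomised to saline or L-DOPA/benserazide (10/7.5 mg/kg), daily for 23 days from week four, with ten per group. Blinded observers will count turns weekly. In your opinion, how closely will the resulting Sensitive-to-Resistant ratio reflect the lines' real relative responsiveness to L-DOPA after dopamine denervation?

My first question is whether the two lines will be equally denervated. Age-matched Flinders lines can differ in body size, so one set of coordinates could land slightly differently, and toxin susceptibility could differ too. That matters because turning depends steeply on dopamine loss, and the error would not cancel in a ratio. To manufacture a substantial difference, though, one line would have to retain appreciably more innervation among the animals actually tested. You are putting 12.5 μg into a compact fibre bundle, with pargyline protecting the toxin, which normally produces a near-complete lesion and tolerates small placement errors. Apomorphine rotation then generally requires roughly 90% striatal depletion or more. I would expect unequal susceptibility to show up mainly as different pass rates, leaving both retained groups near the floor.

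Next I wonder whether that screen introduces its own bias, since it selects on dopaminergic turning, which is close to your outcome. If Sensitive rats inherently turn less, you might discard well-lesioned weak responders and pull the ratio towards one. That would require a sizeable fraction of one line to fail despite good lesions. With this lesion, most successfully injected rats should clear a standard threshold comfortably, so I expect a small effect, and your exclusion counts would reveal an exception.

I also ask whether the lines simply differ in baseline movement. Saline-treated rats make few contralateral turns compared with those given L-DOPA, and your saline groups measure that background directly, so it should contribute little.

I therefore expect the ratio to reflect the lines' real relative turning response reasonably closely at this dose, with its precision limited mainly by variation among ten rats per group. I would proceed as planned, report pass rates by line and confirm depletion with terminal striatal tyrosine hydroxylase staining. Unequal lesions are unlikely to explain a clear difference.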